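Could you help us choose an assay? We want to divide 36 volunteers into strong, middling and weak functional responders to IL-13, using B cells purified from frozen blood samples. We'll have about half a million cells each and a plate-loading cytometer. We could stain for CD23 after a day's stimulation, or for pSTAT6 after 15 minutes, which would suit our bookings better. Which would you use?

Your options differ in how much the cell must accomplish to score positive. When a test sets a lower bar than the function of interest, partly working systems clear it along with fully working ones. People studying the P2X7 receptor see this with dyes: small ethidium can enter cells that exclude a larger dye, so its uptake alone overstates opening of the receptor's large pore.

For your cells, phosphorylating STAT6 is the low bar and inducing a gene is the high one. Volunteers will carry differing amounts of an IL-13Rα1 isoform with a shortened tail, which manages the first but interferes with the second. Evidence from donors is still slim, but the quick assay risks putting weak responders in your strong group.

I would therefore assign the groups by CD23. Give each volunteer two parallel cultures, one untreated and one with 20 ng/mL IL-13, and stain both at about 24 hours. Gate on live CD19-positive cells and rank on the treated CD23-positive percentage minus the untreated one. Try a few donors first, lowering the dose if nearly every cell turns positive. Use spare cells for 30-minute pSTAT6 as a secondary check, where a strong signal with little CD23 induction suggests a downstream defect.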